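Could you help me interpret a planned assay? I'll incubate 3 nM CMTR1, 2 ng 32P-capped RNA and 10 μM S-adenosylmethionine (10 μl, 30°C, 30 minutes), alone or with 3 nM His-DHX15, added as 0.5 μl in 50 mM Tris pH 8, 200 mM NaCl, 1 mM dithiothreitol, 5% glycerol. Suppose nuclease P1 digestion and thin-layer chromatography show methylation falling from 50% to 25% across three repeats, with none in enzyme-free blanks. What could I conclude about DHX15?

From the moment of mixing, CMTR1 encounters both DHX15 and its storage buffer, which the enzyme-alone reaction lacks. The twentyfold dilution adds only 10 mM NaCl, 2.5 mM Tris, 0.05 mM dithiothreitol and 0.25% glycerol. In a buffered reaction, these changes are very unlikely to halve activity, although adding the same buffer to the control is easy.

Over the next 30 minutes at 30°C, CMTR1 has ample methyl donor and must find capped RNA. DHX15 could occupy some of that RNA, but 2 ng of a transcript of 50–100 nucleotides is roughly 6–12 nM. At 3 nM, DHX15 would struggle to hide half of it, though a much longer transcript would make this more plausible. Nuclease P1 then releases the caps, so the readout is the proportion methylated and is insensitive to ordinary recovery losses.

The result would support the conclusion that DHX15 inhibits CMTR1 cap methylation in vitro, halving the product at equimolar concentrations under these conditions. Because substrate is being depleted, the underlying rate may fall slightly more, roughly 2.4-fold with first-order kinetics. Whether inhibition requires direct binding to CMTR1, or operates in cells, would be a separate question.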